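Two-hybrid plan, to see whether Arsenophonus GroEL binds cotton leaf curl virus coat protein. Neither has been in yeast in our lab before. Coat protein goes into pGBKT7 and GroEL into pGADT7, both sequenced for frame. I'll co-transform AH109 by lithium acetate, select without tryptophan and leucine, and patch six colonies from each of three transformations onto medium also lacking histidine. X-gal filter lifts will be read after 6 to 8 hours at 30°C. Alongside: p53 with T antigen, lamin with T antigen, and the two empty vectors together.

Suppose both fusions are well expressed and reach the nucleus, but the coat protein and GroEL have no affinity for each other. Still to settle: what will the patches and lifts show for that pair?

Let's start with what the Gal4 system was built around: soluble proteins that enter the nucleus and cannot switch on a reporter alone. We are given expression and nuclear entry, so we need to ask whether either fusion could activate without its partner.

The bait is the usual offender, because it already sits on the promoter. Self-activating baits tend to be transcription factors or to carry acidic, hydrophobic stretches that recruit the transcription machinery. Here we have a basic structural protein that binds and packages DNA. The virus's transcriptional activator is a separate protein, C2. Accidental activation by coat protein is possible, but we have no particular reason to expect it. GroEL is acidic, but it is on the prey side, which already has an activation domain. It would need to bind the promoter or the Gal4 DNA-binding domain, and a chaperonin is unlikely to do either well enough to drive both reporters.

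Our listed controls would not reveal either behaviour, since none contains these fusions. We should pair each construct with the opposite empty vector before believing a positive, but leaving out those controls does not make self-activation any likelier.

We also rely on histidine selection being tight. HIS3 in AH109 is slightly leaky, so without 3-AT a heavy patch can leave a thin film. That falls well short of sustained growth and would not turn on lacZ. Light patching, or a few millimolar 3-AT, usually removes it.

So we expect the pair to grow normally without tryptophan and leucine, show no real growth beyond a possible haze when histidine is also missing, and give no blue on lifts at 6 to 8 hours. It should resemble lamin with T antigen and the empty vectors, while p53 with T antigen grows and turns blue.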